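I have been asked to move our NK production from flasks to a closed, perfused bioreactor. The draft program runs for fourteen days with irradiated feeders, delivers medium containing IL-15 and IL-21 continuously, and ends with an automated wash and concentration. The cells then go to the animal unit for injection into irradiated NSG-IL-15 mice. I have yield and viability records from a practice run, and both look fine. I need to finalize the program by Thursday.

Changing the vessel doesn't change what the mice receive, which is a dose of cells stimulated up to the last minute. The automated wash will clear soluble cytokines, but the cells will stay activated. With the wrong donor, I could see serious weight loss and a rise in human IFN-γ within 48 hours. My viability records would give no warning.

So the program needs a rest phase. I'll add a full wash two days before harvest, resuspend near a million cells per mL, and replace the feed bag with cytokine-free RPMI plus 10% serum. That means allowing extra volume and spare cells. I'm comfortable withdrawing support because these mice make human IL-15, though I wouldn't assume the same for ordinary NSG mice.

I'll sample on both sides of the rest, wanting CD69 down and viability, CD16, NKp46 and NKG2D level. The timing isn't well established, so every donor gets an irradiated pilot covering daily weights with humane endpoints, plasma IFN-γ and week-three engraftment. If activation lingers, I'll program four days.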